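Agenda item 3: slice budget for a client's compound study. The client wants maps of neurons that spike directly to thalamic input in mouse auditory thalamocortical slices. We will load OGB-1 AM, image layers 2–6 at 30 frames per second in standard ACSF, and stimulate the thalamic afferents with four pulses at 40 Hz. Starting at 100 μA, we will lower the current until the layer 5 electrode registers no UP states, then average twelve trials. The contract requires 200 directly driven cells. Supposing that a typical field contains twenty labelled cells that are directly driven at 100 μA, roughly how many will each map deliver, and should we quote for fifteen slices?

Fifteen slices, at one map each, would need to deliver thirteen or fourteen cells apiece, so about two thirds of your twenty must survive the procedure. Those twenty are already labelled, so incomplete OGB-1 loading costs nothing further. They are defined at 100 μA, however, and you will map at whatever current stops evoking UP states.

Lowering the current recruits fewer thalamic axons. Each contributes a small EPSP, and a cortical neuron generally needs several together to fire, so a cell can keep much of its input and still lose its spike. Four pulses at 40 Hz provide some summation, but thalamocortical synapses depress. Cells left with subthreshold EPSPs will be essentially invisible to somatic calcium imaging.

The size of that loss depends on where the titration stops. UP states are started by the very neurons you want to count, and in a connected slice a small number of spiking excitatory cells can be enough. Standard ACSF does nothing special to suppress that recruitment. Removing UP states from every trial therefore probably means removing most direct spiking too. Some survivors may also be fast-spiking interneurons, whose calcium transients are small.

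The later steps matter less. Thirty frames per second cannot establish monosynaptic latency, but it captures the transients adequately once the network is quiet. Averaging twelve trials improves signal to noise about 3.5-fold for reliable responders, but it dilutes occasional spikes and cannot recover cells that never fired. At around two cells per map, fifteen slices would yield thirty, and the contract would take about a hundred.

Expect roughly two directly driven cells per map, with some maps empty, and do not quote for fifteen slices. Budget on the order of a hundred for this protocol. I am fairly confident that fifteen would fall well short, but the yield is a reasoned estimate that could be off severalfold, so make the price per slice, without guaranteeing 200 cells for a fixed sum.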